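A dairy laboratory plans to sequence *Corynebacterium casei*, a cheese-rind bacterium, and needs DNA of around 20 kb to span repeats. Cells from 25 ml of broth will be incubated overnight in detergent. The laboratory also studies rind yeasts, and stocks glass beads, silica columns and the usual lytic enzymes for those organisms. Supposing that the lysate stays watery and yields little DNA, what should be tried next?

Part of the available stock seems irrelevant because it is sold for a substrate that this organism lacks. Before excluding any such reagent, ask what else is in it. An enzyme preparation is often a blend, and its range can be wider than its catalogue description suggests.

Zymolyase, a standard yeast reagent, contains both β-1,3-glucanase and protease. The first has no target in a corynebacterial wall, but the second may help detergents through the envelope. Whatever the mechanism, the combination frees DNA of about 20 kb from the related *C. glutamicum*, where detergent alone fails and physical disruption gives 2–8 kb. A laboratory that overlooked it might turn to beads and lose the ability to span its repeats.

The next step is therefore a Zymolyase trial. It must be a trial, because the method rests on one isolate and may not transfer to *C. casei*. Prepare two pellets, each in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A, 2% SDS, 2% Triton X-100 and 2% Tween-80. Give one of them 30 units of Zymolyase 100T. Hold both at 50°C for 30 minutes and at 37°C for 3 hours, then purify with phenol–chloroform and isopropanol, using wide-bore tips. Success should appear as a viscous lysate, a higher fluorometric yield with enzyme, and fragments near 20 kb on a gel.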